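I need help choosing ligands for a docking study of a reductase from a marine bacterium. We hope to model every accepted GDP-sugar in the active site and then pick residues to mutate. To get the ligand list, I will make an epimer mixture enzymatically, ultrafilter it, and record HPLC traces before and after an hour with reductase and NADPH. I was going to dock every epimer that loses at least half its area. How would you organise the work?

Epimers in such a mixture can lose area together when the reductase consumes only one, and ultrafiltration does not guarantee otherwise. Your cutoff could have you designing mutations around ligands the enzyme never uses. The effect is known for one Campylobacter jejuni epimerase and one filtration protocol, so treat it as a possibility in your system. Residual epimerase is a likely, untested cause, with spontaneous change and activity in the reductase sample also possible.

Get the ligand list from products before you model anything.

1. Replace the endpoint with a series starting within 5 minutes, because a good substrate can disappear that fast. One product rising as several peaks fall suggests interconversion, as does product forming after its apparent source is spent.

2. Explain every loss against a tube with no reductase. Check cofactor use as well as products, which may overlap starting peaks, and measure free GDP for decomposition.

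3. Assay the starting isomer in a reaction that never receives epimerase. It may belong on your list. Products seen only with the full mixture come with no indication of which other epimer supplied them, so determine their configurations if possible.

4. Narrow the candidates using a more selective epimerase, where one is available. Use the mixture promptly, as extra epimers can develop over a few hours.

5. To examine carryover, put fresh starting isomer into your filtrate and an epimerase-free mock filtrate, without reductase, and monitor replicates for the full hour. If epimers clearly increase only in yours, epimerase remains, and the first thing to try is another removal method followed by a retest. Similar increases suggest spontaneous change that filtration cannot stop. Even with no increase, rely on products, since slight carryover can escape detection and the reductase sample goes unexamined.

Some products may resist assignment. Dock the epimers you have linked to products, and postpone any mutations that depend on the others.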